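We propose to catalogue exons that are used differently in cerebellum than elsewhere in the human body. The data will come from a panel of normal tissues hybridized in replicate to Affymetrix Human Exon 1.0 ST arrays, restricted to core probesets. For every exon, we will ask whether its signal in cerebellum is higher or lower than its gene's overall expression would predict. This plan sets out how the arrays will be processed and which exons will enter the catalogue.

We will summarize both genes and exons with RMA and analyze its log2 output without an offset. This choice has the greatest bearing on the catalogue. The common alternative, IterPLIER for genes and PLIER for exons with 16 added before logging, skews calls across normal human tissues. It labels about 90% of significant exons in up-regulated genes as skipped, and about 95% in down-regulated genes as included. Our catalogue would then largely restate which genes cerebellum expresses. Neither expression filters nor a tighter significance threshold would repair that.

The analysis will proceed in five steps.

1. We will calculate log2 changes between cerebellum and the other tissues for every gene and exon.
2. We will define the splicing index as exon change minus gene change and test it across replicates. Significant negative values will be called skipped, and significant positive values included.
3. We will correlate the index with gene change across exons. The PLIER-based combination gives about -0.4 to -0.6, whereas RMA gives almost zero. Our criterion is a coefficient within about 0.1 of zero. Its p-value will play no part, because even the slight correlation under RMA can be significant.
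4. We will tabulate skipped and included calls separately for genes raised and lowered in cerebellum, expecting each split to fall between about 30:70 and 70:30. A correlation near -0.4 or stronger, with uneven counts that swap according to gene direction, will put the calls on hold while we review the processing.
5. We will test candidates by RT-PCR with primers in the flanking exons. RMA is chosen for its freedom from the skew, and whether it is more accurate for a given exon remains unknown.

We accept that this may yield a shorter list. Exons from an analysis that passes both checks will enter the catalogue as candidates, and we will mark them confirmed when RT-PCR agrees.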